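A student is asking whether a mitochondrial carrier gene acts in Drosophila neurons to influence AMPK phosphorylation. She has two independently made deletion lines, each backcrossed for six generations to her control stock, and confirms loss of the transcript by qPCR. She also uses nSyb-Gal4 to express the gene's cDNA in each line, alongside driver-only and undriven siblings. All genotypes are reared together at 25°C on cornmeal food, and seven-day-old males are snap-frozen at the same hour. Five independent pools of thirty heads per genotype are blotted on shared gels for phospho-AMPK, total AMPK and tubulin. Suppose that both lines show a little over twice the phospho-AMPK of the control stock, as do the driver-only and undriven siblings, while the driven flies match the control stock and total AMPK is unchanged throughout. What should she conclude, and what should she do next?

A background mutation is the first alternative to consider. Six backcrosses leave only about 2% of unlinked donor genome, although a sizeable region around the deletion can persist. However, a linked variant would have to occur in both independent lines and then be corrected by the carrier's cDNA, which is very unlikely. The same rescue argues against disruption of a neighbouring gene. Driver-only and undriven siblings remain high, so neither Gal4 nor leaky transgene expression explains the recovery.

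AMPK phosphorylation responds quickly to feeding and handling, but shared rearing and snap-freezing at one hour leave little room for a bias that tracks genotype so precisely. With scatter of perhaps 20 to 30% between pools, five pools give a standard error near 10 to 13%, which is small beside a rise of more than 100%. Shared gels, tubulin and unchanged total AMPK make loading or abundance a poor explanation.

Heads also contain glia, muscle and fat body, so the size of the effect deserves a check. If neurons supplied a third to a half of the baseline signal, their phospho-AMPK would need to rise roughly three- to fourfold to double the total. That fraction is a guess, but the implied rise is plausible under energy stress. Some of the excess could instead arise in other cells responding to neuronal dysfunction. This would still be the gene acting in neurons, and would mislead only if she claimed to have located the phosphorylation itself. Likewise, the driver may overexpress the carrier, but a return to the control level in both lines is most simply read as restored function.

She can conclude with good confidence that loss of the gene raises AMPK phosphorylation in heads and that expression in neurons is sufficient to restore it, which supports a neuronal site of action. Her question needs no further control, and she should write up the result in those terms, showing the individual pools.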